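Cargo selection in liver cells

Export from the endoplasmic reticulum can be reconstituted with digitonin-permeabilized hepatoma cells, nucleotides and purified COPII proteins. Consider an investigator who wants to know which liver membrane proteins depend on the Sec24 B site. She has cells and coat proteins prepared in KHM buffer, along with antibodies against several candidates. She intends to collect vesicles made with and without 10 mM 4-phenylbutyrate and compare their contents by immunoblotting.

Replace acetate with chloride whenever this site is under study. The acetate in KHM can bind the same arginines as the carboxylates of export signals and 4-phenylbutyrate. At a tenfold excess over the drug, it may blunt inhibition and make dependent cargo appear independent.

Run reactions in 20 mM HEPES (pH 7.2), 110 mM KCl and 2 mM MgCl2. Cells may be permeabilized in KHM, but wash and resuspend them in the chloride buffer. Keep coat stocks in chloride, and give controls matching NaCl. Acetate's effect on budding remains unquantified; measure it by testing both anions at equal ionic strength, with and without drug.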